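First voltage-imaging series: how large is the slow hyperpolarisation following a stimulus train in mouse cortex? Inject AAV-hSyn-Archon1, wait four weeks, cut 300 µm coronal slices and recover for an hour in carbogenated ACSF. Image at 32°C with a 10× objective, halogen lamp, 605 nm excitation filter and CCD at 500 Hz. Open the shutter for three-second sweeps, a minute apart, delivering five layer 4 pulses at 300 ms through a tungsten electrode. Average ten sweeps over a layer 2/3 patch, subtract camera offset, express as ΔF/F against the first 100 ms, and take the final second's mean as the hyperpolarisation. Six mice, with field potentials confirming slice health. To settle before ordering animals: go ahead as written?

The quantity you want is a small, slow change measured about two seconds after its baseline, so anything else that alters brightness over that interval will be read as voltage. Archon1 dims on hyperpolarisation, which makes downward drift particularly misleading.

Some candidates seem minor. Flavoprotein signals are excited mainly by blue light, and washed slices have little blood to produce haemodynamic artefacts. Archon1 is also fairly photostable, so substantial bleaching under a halogen lamp is unlikely. However, background fluorescence can fade or settle after the shutter opens and recover between sweeps. Even a small repeatable drift would survive averaging, and the first 100 ms cannot predict it reliably.

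The harder problem is that stimulation changes the tissue itself. Activity causes cell swelling and altered light scattering that last for seconds, overlapping your measurement window. Dividing by resting fluorescence assumes that the optical path stays unchanged after the train. Archon1 is very dim and usually needs intense laser illumination, so with a lamp and a 10× objective, much of your signal may be autofluorescence or leaked excitation light. Scattering changes of roughly tenths of a percent could then rival the voltage response. Unstimulated sweeps would miss this, and blocking activity would remove both signals together. Subtracting camera offset leaves the tissue background in the denominator, while healthy field potentials cannot establish where an optical signal comes from.

I would hold the full order and pilot one or two mice with two changes. First, interleave unstimulated sweeps with identical shutter timing and subtract them. Second, run the same protocol in slices without Archon1, matching field potential size and comparing absolute intensity changes as well as ΔF/F. Proceed if expressing slices show a clear fast response and a late dimming well beyond that control, reporting it as relative fluorescence rather than millivolts. I am fairly confident that, as written, the measurement could not distinguish hyperpolarisation from these artefacts.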